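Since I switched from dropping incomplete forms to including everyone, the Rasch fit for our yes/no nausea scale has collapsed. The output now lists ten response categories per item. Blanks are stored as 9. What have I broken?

Your software is almost certainly reading the 9s as real scores. It sees values from 0 to 9, assumes ten categories and treats every blank as extreme nausea. Dropping incomplete forms used to hide this.

In a copy of the data, recode 9 to missing in the item columns only, so that IDs and ages are untouched. In R, use items[items == 9] <- NA, and in Stata, use mvdecode item*, mv(9), substituting your own names. In Winsteps, set CODES=01. Tabulate each item to confirm that only 0, 1 and missing remain, then refit the dichotomous model. Discard any person measures or anchors saved from the faulty run.

You should now see two categories per item and difficulties close to your earlier ones. If extra categories remain, look for other stray codes. If the categories are right but fit is still poor, rerun just the complete forms, which should reproduce your old result, then check whether the added forms have different coding or questions skipped by design.

Including everyone is sound, because Rasch estimation uses whichever answers each person gave. Don't turn the blanks into zeros, since that would count them as "no". Entirely blank forms contribute nothing, and people with very few answers will have imprecise measures.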